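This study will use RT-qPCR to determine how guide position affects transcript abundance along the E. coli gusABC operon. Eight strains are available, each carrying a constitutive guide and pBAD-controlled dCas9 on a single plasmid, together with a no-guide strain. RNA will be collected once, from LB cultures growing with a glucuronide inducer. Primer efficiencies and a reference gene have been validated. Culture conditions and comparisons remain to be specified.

The primary analysis will use cultures grown without arabinose. Uninduced pBAD can make enough dCas9 to cut GusA activity on the order of a hundredfold, even when the protein is barely visible on a blot. The customary 0.2% dose can itself shut down the target, probably by catabolite repression. Giving the calibrator the same dose would account for that shift but could leave every sample too near background to resolve position effects.

A preliminary run will include the no-guide strain with and without glucuronide, plus two guides against the non-template strand early in gusA. For each sample, ΔCt will be target Ct minus reference Ct. With efficiencies near 100%, fold knockdown is 2 raised to the power of (guide ΔCt minus induced no-guide ΔCt).

The full experiment will proceed if glucuronide strongly raises the control transcript and those guides reverse most of the rise. This check is required because leak differs among constructs, and RNA changes need not equal activity changes. Uniformly weak repression will trigger an upward arabinose titration, restricted to doses that preserve control transcript levels.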